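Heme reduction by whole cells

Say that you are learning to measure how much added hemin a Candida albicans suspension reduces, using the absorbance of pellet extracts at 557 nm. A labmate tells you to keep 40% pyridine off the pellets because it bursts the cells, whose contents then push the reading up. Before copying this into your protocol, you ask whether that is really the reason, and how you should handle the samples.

Lysis is a possible explanation, but it has not been demonstrated. The effect itself is established: the ferrous reading climbs after extraction with 40% pyridine, inflating apparent reduction, and stays fairly level with 10% or 20%.

1. Work in the anaerobic chamber with same-day reagents, deoxygenated for 1–2 hours, because air lowers the signal. Omit ferricyanide, which would oxidize ferrous heme.
2. Resuspend the pellet in 600 µL of 10% pyridine in 0.2 M NaOH. This concentration is what keeps the reading steady, and 1–2 minutes is a practical contact time.
3. Centrifuge at full speed, so that the cells are gone before stronger reagent is added.
4. Mix 500 µL of supernatant with 125 µL of PBS and 375 µL of 40% reagent to reach 20% pyridine.
5. Seal 900 µL against air and scan 500–600 nm four times within 15 minutes.
6. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan to obtain the fully reduced reference.
7. Correct for blank and baseline, and record percent reduced as 100 × A557 before dithionite / A557 after.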